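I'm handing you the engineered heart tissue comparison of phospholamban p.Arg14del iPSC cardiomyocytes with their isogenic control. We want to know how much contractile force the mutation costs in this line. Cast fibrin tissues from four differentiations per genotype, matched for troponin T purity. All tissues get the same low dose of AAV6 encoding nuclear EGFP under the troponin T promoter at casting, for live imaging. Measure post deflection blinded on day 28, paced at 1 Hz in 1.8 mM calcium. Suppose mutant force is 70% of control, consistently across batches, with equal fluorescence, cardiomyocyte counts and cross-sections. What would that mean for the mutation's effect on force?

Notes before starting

A ratio of 70% would suggest that the mutation costs about 30% of force. Before writing that down, I want to see whether anything else in these tissues could produce the same gap across four differentiations.

The virus is the added ingredient. AAV6 enters cardiomyocytes, persists mostly as episomes and will still be expressing on day 28. Heavy EGFP expression can burden muscle cells, and Arg14del cells might tolerate extra protein less well. But the dose is low, the protein is directed to the nucleus, away from myofilaments and most of the sarcoplasmic reticulum, and equal fluorescence indicates a similar load. A few extra troponin T promoter copies should hardly drain transcription factors either. I have no good reason to expect a genotype-specific effect of this size, or to add a virus-free arm.

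Could there simply be less muscle? Cells can be lost at casting or during culture, and fibrin can compact unevenly. Matched starting purity, with equal final cardiomyocyte counts and cross-sections, answers that: the ratio stays at 70% per cell and per area. Random variation in posts or gels would not keep favoring one genotype, and blinding keeps my expectations out of the measurement.

Phospholamban governs calcium reuptake, so beating rate and bath calcium could change the size of the deficit. Both are fixed here, which makes the comparison fair at those settings. Altered calcium handling or slower maturation caused by the mutation would be part of how it lowers force. The isogenic control takes care of donor background, and since the question concerns this line, I don't need to establish what happens in other carriers.

I'll run the comparison as handed over. If the result comes out as described, I'll report that p.Arg14del reduces contractile force by about 30% in this line, in day 28 tissues at 1 Hz and 1.8 mM calcium, reflecting weaker contraction from the same amount of muscle. I would have little doubt about that reading.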